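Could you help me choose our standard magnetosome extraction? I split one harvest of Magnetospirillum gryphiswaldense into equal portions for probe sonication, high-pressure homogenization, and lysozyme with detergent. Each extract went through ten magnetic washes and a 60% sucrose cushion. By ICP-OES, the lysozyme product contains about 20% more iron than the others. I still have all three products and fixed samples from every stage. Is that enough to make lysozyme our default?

Hold off until you know how many cells each treatment opened. Whole cells are magnetic and can get through both your washes and your cushion. Only about 25–45% of their iron may be magnetite, and they retain the other iron that lysed cells lose. Poorer lysis can therefore look like better yield.

1. Count cells in your samples from before and after disruption with a permeant DNA stain. The dilution-corrected ratio of after to before is the unlysed fraction, u.
2. Calculate measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)]. Use 0.25–0.45 for f, magnetite's share of cellular iron, and 0–1 for k, the recovery of cells relative to free magnetosomes. At 90% lysis and equal recovery, the excess is roughly 25–45%, enough to explain your lead.
3. Search many low-magnification electron microscopy fields. If cells remain, disrupt, purify and measure again.

These estimates are not validated corrections. Test for carryover by disrupting and rewashing one aliquot while only rewashing another. Extra iron loss as cells disappear supports it.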